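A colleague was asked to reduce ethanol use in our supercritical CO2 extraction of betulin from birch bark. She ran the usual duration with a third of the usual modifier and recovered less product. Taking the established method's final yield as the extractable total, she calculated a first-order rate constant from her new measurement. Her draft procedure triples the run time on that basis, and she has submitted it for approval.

The calculation assumes an unchanged plateau, which one endpoint cannot establish. Less modifier may lower that plateau, so extra time could recover very little. Weaker conditions also sometimes nearly catch up, and published experience is mixed, so she should check this bark. Before approval, she should collect timed fractions under both conditions through the tripled duration, plot cumulative yield per gram against solvent per gram, and fit each plateau separately. Her forecast should be the equal-time yield ratio multiplied by the low-modifier run's own measured gain. If that curve flattens low, she should keep stronger conditions.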